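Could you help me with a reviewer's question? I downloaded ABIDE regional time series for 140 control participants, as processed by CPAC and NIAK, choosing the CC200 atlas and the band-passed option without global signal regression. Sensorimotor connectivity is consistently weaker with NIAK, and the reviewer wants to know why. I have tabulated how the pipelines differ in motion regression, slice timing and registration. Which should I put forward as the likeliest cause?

Hold off on ranking that table, because it assumes the download labels are true. In ABIDE, NIAK's "filtered" series are the same as its unfiltered series, whereas CPAC's really are band-passed. Your comparison probably mixes pipeline with filtering, so confirm this in your copy.

1. Download the unfiltered variants for the same people and atlas. Within each pipeline, compute max|filtered − unfiltered| per person. Zero means the option did nothing.

2. Plot power spectra using each site's repetition time. Band-passed series fall away sharply above 0.1 Hz. Don't judge by the low end, which drift removal also suppresses.

3. Once both starting sets are confirmed unfiltered, apply one 0.01–0.1 Hz filter to them.

4. Convert correlations with z = arctanh(r), and calculate each person's sensorimotor gap before and after matching. The change estimates the mismatch's contribution.

Expect a few hundredths in z, although that guide rests on one release. A large gap will probably mostly survive. Give the reviewer the verified mismatch and its contribution first, and call your tabulated differences untested until you have varied them individually.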